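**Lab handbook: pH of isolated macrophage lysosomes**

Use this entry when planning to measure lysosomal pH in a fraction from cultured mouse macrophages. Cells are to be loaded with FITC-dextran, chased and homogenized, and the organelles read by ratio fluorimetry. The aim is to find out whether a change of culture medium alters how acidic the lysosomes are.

Most people reach first for cytosol-like KCl buffer. In Dictyostelium AX2, isolation above about 25 mM monovalent ions clumps vesicles and reduces their acidity, with results varying by lab. Macrophages may or may not behave similarly, so test them.

1. Make 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. Its justification is successful use in Dictyostelium, without direct comparison to high salt.
2. Split three loaded batches between this and KCl buffer. Match osmolarity, pH and timing to keep the comparison fair.
3. Isolate by rapid differential centrifugation at 4 °C, because ATP is no dependable remedy for lost acidity.
4. Inspect for clumps, wash, and promptly read pH in low-salt buffer with and without 1 mM ATP, so that only isolation differs.
5. Include 2 µM nigericin controls to collapse the gradient. Troubleshoot if neither preparation is more acidic than its control.
6. Retain KCl if both are similarly acidic and dispersed. Switch to sucrose if KCl consistently raises pH or clumping.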